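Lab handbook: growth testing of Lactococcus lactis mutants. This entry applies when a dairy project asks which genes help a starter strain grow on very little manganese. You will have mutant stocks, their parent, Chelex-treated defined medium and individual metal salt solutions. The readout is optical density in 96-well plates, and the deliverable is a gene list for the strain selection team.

1. Restore magnesium and calcium, but omit manganese, iron and zinc. Dropping manganese alone risks missed genes, since 1 µM iron can rescue sensitive mutants.
2. Preculture in this medium to reduce carryover.
3. Compare it with 1 µM of each omitted metal, individually and together. Masking is known from another species and needs checking here.
4. List mutants whose growth deficit against the parent shrinks with manganese. Include those that iron rescues, because either metal may suffice.
5. Verify that losing manganese importers deepens the deficit, using the importer-deficient parent as reference, because multiple omissions cannot prove specificity.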